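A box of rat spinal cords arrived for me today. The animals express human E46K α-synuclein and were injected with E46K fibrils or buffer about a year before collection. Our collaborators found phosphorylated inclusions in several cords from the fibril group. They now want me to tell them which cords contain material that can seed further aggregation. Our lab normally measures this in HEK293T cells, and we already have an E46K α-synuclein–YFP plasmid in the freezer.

That plasmid matches the seeds, but it could miss them completely. Aggregates that had a year to accumulate in neurons might be outpaced by cells doubling daily. I will also make full-length E46K,A53T α-synuclein–YFP, keeping the matching mutation and adding one that hastens aggregation. Support for this comes from limited mouse brain work, so rat cord needs its own check. I will pilot both constructs, alongside wild-type and A53T, on inclusion-positive and buffer-injected cords. After four days, whichever best lifts aggregate fluorescence per cell above its own control gets used for the whole box.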